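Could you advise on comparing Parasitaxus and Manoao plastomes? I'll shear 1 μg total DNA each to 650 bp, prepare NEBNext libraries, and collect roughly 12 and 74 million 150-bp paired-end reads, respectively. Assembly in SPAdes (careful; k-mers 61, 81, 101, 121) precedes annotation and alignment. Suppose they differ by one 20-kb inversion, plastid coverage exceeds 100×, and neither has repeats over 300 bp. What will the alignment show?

I'll follow a piece of plastid DNA that crosses one of the inversion breakpoints. It starts in total DNA, mixed with nuclear and mitochondrial sequence, and is sheared into a fragment of about 650 bp. Size selection and amplification discard some such fragments, particularly very AT-rich ones, but above 100× coverage I should still have many across each junction. The unequal read totals don't matter once both plastomes are that well sampled. Even at a k-mer length of 121, each read supplies 30 k-mers, leaving roughly 20× k-mer coverage or more before errors, and the shorter k-mers help through thin patches.

Next my fragment enters the assembly graph, where SPAdes could join it to the wrong neighbour. To invent or erase an inversion, it would generally need inverted repeats too long for the data to bridge. A 300-bp repeat can make a branch at these k-mer sizes, but 650-bp fragments reach unique sequence on both sides. There is also no large inverted repeat to leave orientation ambiguous. I therefore see little room for the structure to depend on the assembler.

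Could my fragment be confused with a plastid-derived insertion elsewhere? Nuclear copies should be far shallower, and mitochondrial copies would usually differ in depth, sequence and flanks. They are unlikely to displace both true junctions, and mapping the pairs back would show it. Finally, each circle is written out from an arbitrary start and strand, which I would match before aligning.

I expect the alignment to show the real inversion: one block of about 20 kb in reverse orientation, with its shared genes in reversed order and on the opposite strand, between collinear flanks. A dot plot will show one segment of opposite slope. Sequence lost from the parasitic Parasitaxus may appear as gaps, but should not obscure that pattern.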